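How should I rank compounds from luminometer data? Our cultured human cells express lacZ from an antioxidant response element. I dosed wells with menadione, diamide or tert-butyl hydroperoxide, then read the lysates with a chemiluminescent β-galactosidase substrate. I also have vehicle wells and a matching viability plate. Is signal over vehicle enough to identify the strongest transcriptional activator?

Best answer: No, because the light still depends on working β-galactosidase. Your oxidants may suppress it unequally, even in viable cells, and vehicle wells cannot show that.

Compare the compounds by RT-qPCR of lacZ, normalized to a stable transcript and then to vehicle. To qualify the luminometer assay, incubate untreated reporter lysate, free of reducing agents, with each dose for your exposure time. Then dose cells expressing lacZ constitutively and measure signal and transcript. Keep only doses that reduce neither lysate activity nor signal per transcript beyond replicate variation.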